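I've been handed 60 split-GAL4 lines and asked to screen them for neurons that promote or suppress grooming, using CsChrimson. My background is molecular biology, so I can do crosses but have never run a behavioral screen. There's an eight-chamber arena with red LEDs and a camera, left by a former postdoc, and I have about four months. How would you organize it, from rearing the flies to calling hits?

I'd run one standardized pass, then retest candidates, allowing three weeks for setup, seven for screening and the rest for confirmation.

1. Validate the rig first with a published grooming driver, such as an antennal grooming line from Hampel and colleagues. Use infrared illumination, a camera filter that blocks red, and at least 30 frames per second with legs clearly visible.
2. Cross ten lines weekly to UAS-CsChrimson virgins, expanding that stock now. Rear in darkness at 25°C, give adults 0.4 mM all-trans-retinal for three days, and test one sex at four to seven days old.
3. Run 16 flies per line per assay across two days, at consistent hours. Include empty split-GAL4 and positive controls daily, rotating chambers.
4. For promotion, try three 10 second stimuli a minute apart, one each near 0.01, 0.05 and 0.25 mW/mm², varying the order between runs and adjusting on your controls. One intensity may not suit every line, since some effects can fade or even reverse in brighter light.
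5. For suppression, repeat with dusted flies, since clean flies groom too little to show a decrease.
6. Score grooming blind, before and during light, using BORIS or a trained JAABA classifier.
7. Compare each line's change with controls at the same intensity, treating flies as replicates, at a 10% false discovery rate across lines and intensities. Retest even lines that respond at just one intensity. Call hits only after they repeat in fresh crosses alongside controls without retinal.

Watch every suppressor's videos, because paralysis and running also stop grooming. If scoring falls behind, shortlist by eye and quantify the retests.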